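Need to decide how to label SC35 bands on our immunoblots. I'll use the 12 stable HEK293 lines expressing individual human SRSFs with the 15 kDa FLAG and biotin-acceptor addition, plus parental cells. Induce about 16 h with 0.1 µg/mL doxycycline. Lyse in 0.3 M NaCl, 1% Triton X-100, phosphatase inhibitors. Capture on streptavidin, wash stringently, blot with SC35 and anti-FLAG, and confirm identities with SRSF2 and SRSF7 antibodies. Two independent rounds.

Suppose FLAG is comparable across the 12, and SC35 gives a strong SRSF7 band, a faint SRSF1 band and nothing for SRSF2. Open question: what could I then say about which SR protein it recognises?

Comparable FLAG means that the differences in SC35 signal are not down to recovery or loading. The SRSF2 antibody will confirm that SRSF2 is present in its blank lane, and parental cells cover streptavidin background.

Could tagging or ectopic expression create the preference? The tag would have to hide an epitope on SRSF2 while sparing SRSF7. All twelve carry the same addition, and the proteins are denatured on the blot, so masking is unlikely. SC35 binds a phospho-epitope, but these are full-length proteins exposed to the same human kinases and lysed with phosphatase inhibitors. The strong SRSF7 band shows that the epitope forms and survives under these conditions. There is no good reason to expect a reversed ranking.

If both rounds agree, I can say that, among the twelve SRSFs on immunoblots, SC35 preferentially recognises SRSF7, reacts weakly with SRSF1 and does not detectably recognise SRSF2. Label the strong band "tagged SRSF7 (SC35 antibody)" and the faint one "tagged SRSF1", each running roughly 15 kDa above its native size.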